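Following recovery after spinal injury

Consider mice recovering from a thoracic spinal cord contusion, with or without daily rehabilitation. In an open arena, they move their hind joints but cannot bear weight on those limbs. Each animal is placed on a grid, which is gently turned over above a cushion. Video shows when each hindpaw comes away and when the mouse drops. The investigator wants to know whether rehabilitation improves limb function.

First ask whether the hindlimbs are capable of holding. Among strong mice, letting them go can indicate skill, because healthy climbers sometimes hang by their forelimbs while ataxic animals cling and pause. These injured mice cannot even bear weight on their hindlimbs, so dangling can be given its conventional meaning of impairment. Have an observer unaware of treatment record latency to fall and the fraction of hanging time with the hindpaws gripping. Compare the groups at each time point, taking higher values as better function.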